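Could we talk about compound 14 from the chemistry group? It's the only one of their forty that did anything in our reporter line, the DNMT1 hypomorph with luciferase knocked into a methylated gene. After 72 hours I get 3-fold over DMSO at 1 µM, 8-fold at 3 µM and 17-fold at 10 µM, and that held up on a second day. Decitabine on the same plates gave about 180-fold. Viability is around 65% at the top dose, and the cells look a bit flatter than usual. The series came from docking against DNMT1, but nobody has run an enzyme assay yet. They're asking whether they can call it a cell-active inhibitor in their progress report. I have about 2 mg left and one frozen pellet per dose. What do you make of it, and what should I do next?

It's a reproducible hit, but "inhibitor" is premature. I'd report "dose-dependent activation of a methylation-silenced reporter, mechanism untested". Modest induction with flattening and reduced viability could also reflect HDAC inhibition or DNA damage. If your hypomorph makes truncated DNMT1, class I HDAC or EZH2 inhibitors alone can give tenfold or more without demethylation, possibly because it recruits those repressors poorly.

- Use the pellets for bisulfite pyrosequencing or amplicon sequencing of the reporter promoter and LINE-1, alongside DMSO and decitabine. Unchanged methylation would weaken the claim, although a small loss could be missed.
- Send about 0.5 mg for purity and DNMT1 assays, including detergent and a DNA intercalation check to catch artefacts.
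- Treat fresh cells for 6 and 24 hours, then blot for acetyl-H3 and γH2AX. Add H3K27me3 at 72 hours, with 300 nM mocetinostat and 1 µM tazemetostat as HDAC and EZH2 controls.
- Confirm induction by qPCR at 72 hours, since luciferase stabilisers can raise the signal.

Enzyme inhibition plus demethylation would justify their wording. Meanwhile, request a fresh batch and an inactive analogue.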